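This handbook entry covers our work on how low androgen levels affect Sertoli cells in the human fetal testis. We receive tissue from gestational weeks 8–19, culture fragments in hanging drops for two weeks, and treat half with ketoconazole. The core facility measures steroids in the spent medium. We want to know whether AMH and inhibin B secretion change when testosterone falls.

1. Prepare supplemented MEMα with 10% fetal bovine serum and no hCG or LH. Adding hCG to support the controls can mask suppression, probably by offsetting a partial enzyme block.
2. Split each fetus's tissue between vehicle, 1 µM ketoconazole and 1 IU/mL hCG alone, all with 0.1% DMSO. The third arm confirms that the tissue responds.
3. Keep 1 mm³ fragments in 40 µL drops for 14 days, replacing all medium every 48 hours and pooling it per fragment. Even unstimulated second-trimester tissue supplies enough testosterone this way.
4. Measure testosterone and androstenedione by LC-MS/MS. Calculate percentage suppression as 100 × (1 − treated/same-fetus vehicle mean), and use paired tests within age groups, because fetuses differ.
5. Confirm suppression before interpreting AMH or inhibin B. Expect testosterone to fall by about two thirds in the youngest tissue and a third or so in older tissue, where negative findings therefore mean less.

Evidence for masking is thin and laboratories disagree. Check it here by running vehicle and ketoconazole with and without hCG before changing this recipe.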